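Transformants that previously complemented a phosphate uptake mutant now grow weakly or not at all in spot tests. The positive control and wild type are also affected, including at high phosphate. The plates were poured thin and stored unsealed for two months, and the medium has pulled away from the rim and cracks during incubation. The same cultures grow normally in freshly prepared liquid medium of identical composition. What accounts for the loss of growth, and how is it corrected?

The plates have dried out. Shrinkage and cracking indicate substantial water loss, which concentrates the medium and leaves too little surface moisture for growth. Failure of the wild type at high phosphate, together with normal growth in fresh liquid, points away from the strains and constructs.

Discard the batch, since rewetting will not reliably restore its composition, and repeat the test as follows:

- Pour 25 to 30 ml per 90 mm dish, adding filter-sterilised vitamins and other heat-sensitive components after cooling to about 55°C.
- Leave the plates closed at room temperature for a day, or open in a sterile hood for 15 to 30 minutes, so that spots absorb without running.
- Store them inverted in sealed bags at 4°C, and use them within about a month.
- Incubate them in a loosely closed box with damp paper, away from the fan.

Spot the same dilution series on one old plate and one new plate, including wild type, the positive control and empty vector. Recovery on the new plate within two to four days confirms the diagnosis, and no retransformation is needed.

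If fresh plates also fail, check the incubator temperature and try another agar lot, autoclaved separately from the medium. Liquid growth curves can provide the complementation comparison in the meantime.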